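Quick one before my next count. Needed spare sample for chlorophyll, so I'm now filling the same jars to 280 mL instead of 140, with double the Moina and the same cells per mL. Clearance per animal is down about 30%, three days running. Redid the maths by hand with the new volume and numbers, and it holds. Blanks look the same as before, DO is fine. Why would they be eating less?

Most likely it's the extra depth. You've doubled the ratio of depth to diameter, which lowers clearance, probably because Moina spend longer swimming up against gravity, rest more and meet less food. They also often gather near the surface or bottom, where twice as many now share the same area, depleting it and crowding each other. Look at where they sit before you touch the jars. If they're bunched, try darkness or dim, even light, though that may not close the gap.

Another possibility is that food is less evenly spread, because mixing that worked at 140 mL may not lift settled cells at 280. Blanks mixed before sampling would hide this. Compare top and bottom samples from a blank before its final mix, and if they differ, invert gently every 20 to 30 minutes.

For your next count, use two jars at 140 mL with the original number of Moina in each, then pool them as one replicate. That gives you the chlorophyll sample and keeps your rates comparable with the earlier ones. Sieve the animals out first, so that grazing stops and their gut pigment stays off the filter.

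If you have spare animals, run a few 280 mL jars alongside, plus 280 mL in a vessel about 26% wider, which restores the old ratio. Going wide enough to restore the old depth could overshoot, since widening tends to raise clearance. Matching the ratio isn't guaranteed to match the rate, so switch only if those agree with the 140 mL jars. If even the 140 mL jars are low, check the culture's age and body size.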